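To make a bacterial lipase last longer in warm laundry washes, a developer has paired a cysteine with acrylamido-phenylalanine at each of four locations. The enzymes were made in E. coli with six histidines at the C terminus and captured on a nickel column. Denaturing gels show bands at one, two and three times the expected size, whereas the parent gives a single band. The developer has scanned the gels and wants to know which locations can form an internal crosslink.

The usual calculation takes the share of monomer as a measure of how well the two residues are placed. Its flaw is the assumption that preparation contributes nothing to the heavier bands.

Divide the full-length protein into stapled monomer S, open monomer U and linked chains D. The observed yield is S/(S + U + D). A good location can score poorly if handling raises D, or if the reaction has not had time to convert U into S. His tagging with nickel purification can raise D with acrylamido-phenylalanine and its chloroacetamido and vinylsulfonamido relatives. Histidines might attack the electrophile, or the resin might crowd chains together, but the cause is unknown. Cutting off the tag later cannot restore a spent electrophile. It follows that you should avoid the extra D from the outset and then give U a chance to close.

1. Place a TAA stop ahead of the histidines and express all four designs again.
2. Choose an ion exchanger and pH from the lipase's isoelectric point and stability. If it is stable and positively charged at pH 6.0, lyse in 20 mM potassium phosphate and 10 mM NaCl at that pH.
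3. Apply clarified lysate to SP Sepharose and run a gradient to 500 mM NaCl over 60 minutes at 1 mL/min.
4. Check for amber-truncated products, pool full-length enzyme and concentrate with a 10 kDa filter.
5. Leave it overnight near pH 8.5, then exchange into 50 mM potassium phosphate, pH 7.0.
6. Estimate S, U and D by densitometry beside the parent. Long-range staples migrate faster.
7. Treat a sample with iodoacetamide. Acrylamide closure changes no mass, but unreacted cysteine gains 57 Da.
8. Remove leftover dimer on Superdex 75, then measure melting temperature and lipase activity, since closure guarantees neither stability nor function.

Support for omitting the tag is qualitative and limited to myoglobin, so carry one tagged lipase along to see whether it matters here.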